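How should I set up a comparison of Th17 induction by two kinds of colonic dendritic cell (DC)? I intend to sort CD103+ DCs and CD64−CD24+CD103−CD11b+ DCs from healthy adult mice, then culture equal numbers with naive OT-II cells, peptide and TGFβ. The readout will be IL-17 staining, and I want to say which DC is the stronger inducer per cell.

Split the CD103− sort first, or equal cell numbers will not mean equal DC numbers. That gate includes macrophages that lack CD64, F4/80 and CD88 and do not induce Th17 cells in culture. Excluding CD14 is no solution, because it also removes DCs that do induce them.

Stain CD14 and CD26 together, with a CD26 isotype control. Sort CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− macrophages into separate tubes. Plate each at the same density, and compare each of the two CD26+ populations with your CD103+ DCs.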